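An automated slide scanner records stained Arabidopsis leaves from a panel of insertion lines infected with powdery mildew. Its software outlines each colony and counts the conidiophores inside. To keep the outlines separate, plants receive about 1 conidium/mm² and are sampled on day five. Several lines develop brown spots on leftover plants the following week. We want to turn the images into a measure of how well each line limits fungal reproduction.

Conidiophores accumulate while living tissue feeds the fungus. Let L(d) be the day lesions begin at inoculum density d, and let T be harvest day. Resistance accompanying those lesions has roughly T − L(d) days to act, or none if that value is negative.

Lowering d can increase L(d). A sparse, day-five scan can therefore miss resistance however accurately it counts. For the spotting lines, raise d to about 100 conidia/mm², checked on agar-coated coverslips, and harvest on day seven alongside wild type.

Colonies now merge, so area must become the denominator:

Conidiophores/mm² = mature conidiophores counted ÷ (number of tiles × tile area in mm²).

Sample five random 0.16 mm² tiles within one leaf from each of at least ten plants per line. Make the software retain dead and empty tiles, since discarding them inflates reproduction. Compare plant values and repeat independently.

Keep the sparse scans to test early growth. Density's separate contribution remains uncertain, and you can check it by scoring 1, 20 and 100 conidia/mm² per area on both days.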